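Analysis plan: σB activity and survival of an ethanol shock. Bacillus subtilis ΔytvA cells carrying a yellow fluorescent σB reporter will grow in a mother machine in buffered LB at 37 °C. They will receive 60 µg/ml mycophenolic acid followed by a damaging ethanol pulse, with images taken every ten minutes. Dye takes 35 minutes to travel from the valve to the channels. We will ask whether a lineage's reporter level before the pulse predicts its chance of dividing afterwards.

The predictor will be measured on the induction plateau. We expect a sustained response with a half-maximal time near 190 minutes. A first-hour window, appropriate for the quick and transient CCCP response, would compare largely uninduced cells and could conceal an association.

A ten-hour pilot without ethanol will define the plateau as the period when (mean signal − baseline)/(maximum − baseline) remains above 0.9. The provisional challenge time is 450 minutes after drug arrival. Because this is extrapolated, we will postpone it if the pilot is still rising.

Following 12 hours of growth, valves will switch at −35 and +415 minutes. Each lineage's score will be its mean from +400 to +440 minus its pre-stress baseline. We will verify that the population trace is flat there, then fit survival by logistic regression on score and pre-challenge elongation rate, since nucleotide depletion may affect survival independently.

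DMSO and ΔrsbP runs will test specificity. Results will be reported with and without dying or crowded lineages, identified solely from frames preceding ethanol arrival.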